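Blue food shows right through a fruit fly's abdomen, which makes it easy to see what the fly chose. But mix that dye, indigo carmine, with papaverine, and it grows harder to see. We don't know why. A fed fly can look empty, because the condition being tested has changed the evidence of consumption.

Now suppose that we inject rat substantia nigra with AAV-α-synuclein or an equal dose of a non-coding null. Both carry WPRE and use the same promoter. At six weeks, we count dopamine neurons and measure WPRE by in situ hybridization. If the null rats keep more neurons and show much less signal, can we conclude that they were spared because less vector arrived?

Notice that our evidence of arrival sits on the molecule we altered. Change what carries a marker, and you may change how well it shows. WPRE is our blue dye, although the mechanism needn't be the same: RNA without a reading frame probably lingers in the nucleus or breaks down faster. We could end up dismissing real toxicity as a dosing error.

So no, we can't. Expect a well-delivered null to give faint dots and the coding vector to fill cells, outshining it even after killing many neurons. Set your threshold to catch those dots, trace the labeled territory through serial sections, and compare how much of the nigra it covers. To claim equal delivery quantitatively, measure vector DNA in rats sampled before any degeneration.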